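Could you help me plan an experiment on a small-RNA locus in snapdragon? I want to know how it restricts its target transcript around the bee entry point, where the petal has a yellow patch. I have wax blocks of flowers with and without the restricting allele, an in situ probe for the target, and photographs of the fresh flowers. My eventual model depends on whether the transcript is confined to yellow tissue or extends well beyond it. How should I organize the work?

Your model needs pigment and transcript recorded in the same slice, so plan a microscope session before dewaxing. Your fresh photographs show a curved surface, whereas the signal will lie in a thin section.

Although it is water-soluble, snapdragon's yellow pigment can still show in wax sections and then vanish during dewaxing and in situ processing. The evidence for this is slim, but going straight ahead could erase your record of the patch.

For both genotypes, cut across the entry point into the surrounding petal. Photograph any colour with the wax in place, label each image by slide and section, and hybridize as usual. Then compare each section's signal with its own picture.

You may wonder why a soluble pigment would outlast embedding only to disappear later. The reason isn't established, and your decision to take the pictures doesn't depend on it.

Faint yellow might already have washed out, making the transcript seem to overshoot. Before modelling an exact edge, halve a flower along its midline and compare fresh hand sections of one half with mirror-image wax sections of the other. Book the camera for the day you cut.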